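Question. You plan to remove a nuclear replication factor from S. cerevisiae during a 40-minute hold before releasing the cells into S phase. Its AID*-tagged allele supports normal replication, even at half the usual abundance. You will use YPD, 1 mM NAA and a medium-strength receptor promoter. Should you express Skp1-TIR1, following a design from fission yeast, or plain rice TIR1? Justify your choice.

Model answer. The obvious concern is that the tag cripples the protein, but the tagged allele supports normal replication.

What needs examining is that one option is an improvement borrowed from another species, and the experiment depends on its speed. A modification can have a sensible rationale and succeed in one host without keeping its advantage in the next. The rationale describes a single step, whereas the result depends on the whole cell.

Here the rationale is that tethering Skp1 should help the ubiquitin ligase assemble, and the success was in fission yeast. In S. cerevisiae, however, the fusion degrades reporters more slowly. This cannot be deduced, and its cause is unknown. Much of the factor would probably remain at release, and continued replication could be misread as showing that it is dispensable.

Plain TIR1 is therefore the better choice. At moderate expression it clears a nuclear reporter in roughly 20 minutes, whereas Skp1-TIR1 needs roughly two hours. Its cost is a loss of about 30% of the reporter before any auxin is added, which the fusion largely avoids. A factor that works at half abundance should tolerate that. Since reporter figures are only a guide, compare the uninduced level with that of the same tagged strain lacking a receptor. Then add NAA, sample every five minutes, and confirm that the factor is gone before the 40-minute release.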